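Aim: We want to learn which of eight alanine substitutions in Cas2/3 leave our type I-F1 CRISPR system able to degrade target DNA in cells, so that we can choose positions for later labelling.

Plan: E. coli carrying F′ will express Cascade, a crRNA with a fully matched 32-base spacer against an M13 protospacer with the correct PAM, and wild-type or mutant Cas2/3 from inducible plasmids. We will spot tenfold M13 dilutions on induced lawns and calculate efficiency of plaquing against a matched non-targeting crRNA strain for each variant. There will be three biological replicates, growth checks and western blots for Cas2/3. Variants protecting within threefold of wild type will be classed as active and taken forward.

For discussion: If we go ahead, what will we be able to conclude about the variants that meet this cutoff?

Our assay measures whether M13 makes plaques, while our aim concerns whether its DNA is degraded. Those are equivalent only if protection requires the destructive activity of Cas2/3.

Several other explanations are already covered. A sick strain or poor F pilus expression could reduce plaquing, but the growth checks and matched non-targeting strains should reveal that. The westerns will show whether a variant fails because little protein is made. A fully matched spacer with the correct PAM also makes poor recognition unlikely.

That strong recognition creates the remaining difficulty. Cascade binds its target tightly without help from Cas2/3, and M13 depends on a small double-stranded replicative form for transcription and further replication. An induced Cascade complex sitting on that DNA could obstruct either process enough to prevent visible plaques, especially as M13 plaques are only zones of slowed growth. How much this happens will depend on the position and strand of our protospacer. The non-targeting control cannot tell us, because it removes binding and degradation together.

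If binding is sufficient, a variant with no nuclease activity could protect as well as wild type, look normal on the western and pass in all three replicates. We might then invest in labelling a dead enzyme. We cannot say that this will happen with our spacer, but it is a credible risk, and nothing in the present plan excludes it.

As it stands, we could conclude only that passing variants are compatible with crRNA-dependent protection. We should therefore first test the same targeting Cascade with a nuclease-dead HD mutant of Cas2/3 and with no Cas2/3, alongside wild type. If both controls restore plaquing to well outside our threefold window, we can run the screen and be reasonably confident that passing variants support degradation. If either still protects, we should choose our positions by measuring target DNA loss directly.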